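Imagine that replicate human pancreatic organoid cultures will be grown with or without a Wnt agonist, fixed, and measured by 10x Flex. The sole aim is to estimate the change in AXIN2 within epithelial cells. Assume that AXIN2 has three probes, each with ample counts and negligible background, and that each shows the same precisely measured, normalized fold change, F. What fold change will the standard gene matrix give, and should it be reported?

Start with how the gene value is built. Each probe produces its own counts, and the software adds them. In these cultures one probe can provide nearly the entire total. The sum can then conceal conflicting responses, which would require another assay, as would a claim about the abundance of different genes.

Let the three normalized control signals be u, v and w. The control gene value is u + v + w. Every probe here changes by F, so the treated signals are Fu, Fv and Fw. The ratio of the gene values is therefore

(Fu + Fv + Fw) / (u + v + w) = F.

The relative sizes of u, v and w have disappeared. The result holds whether the probes contribute evenly or one dwarfs the others, and it requires no explanation for any difference between them. Removing a weak probe and averaging the remaining two would also return F.

Since the question concerns one gene and all its probes agree, use the default AXIN2 sums in the usual replicate-level analysis and report F.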